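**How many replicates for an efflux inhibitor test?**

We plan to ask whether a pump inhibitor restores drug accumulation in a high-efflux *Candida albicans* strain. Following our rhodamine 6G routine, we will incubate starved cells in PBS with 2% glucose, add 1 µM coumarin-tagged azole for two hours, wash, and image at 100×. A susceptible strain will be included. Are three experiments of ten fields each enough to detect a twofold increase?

**Best answer**

Before counting replicates, notice that your loading conditions were worked out for a different molecule. Two probes can leave through the same pumps yet need different things to build up inside. If the borrowed conditions don't let the new one accumulate, blocking its exit reveals nothing, however often you repeat the measurement.

Here the starvation buffer suits rhodamine, but the azole probably needs growing cells, which depend on the ergosterol synthesis it inhibits. Expect treated and untreated cells to be dark, so you could discard a perfectly good inhibitor.

Rhodamine's conditions don't transfer: this probe fails to label *C. albicans* in PBS, with or without glucose, and separates susceptible from high-efflux cells in rich medium. Dilute an overnight culture 1:50 into YPAD, shake for two hours at 30 °C, then add 1 µM probe directly, with or without inhibitor, for two hours. Keep PBS for washing and mounting. Run a time course before extending that exposure, because the probe is an active drug and can raise its own uptake, probably by damaging membranes. Once the susceptible control labels clearly, use the variation between independent experiments in background-subtracted intensity to choose your replicate number.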